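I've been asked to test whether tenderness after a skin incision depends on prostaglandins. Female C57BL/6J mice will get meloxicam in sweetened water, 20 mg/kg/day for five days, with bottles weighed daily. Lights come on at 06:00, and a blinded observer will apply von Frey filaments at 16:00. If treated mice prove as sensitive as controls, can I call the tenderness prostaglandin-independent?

I'd be using a daily total to vouch for exposure at one moment. When something is taken in bouts and removed quickly, the total can be right while almost none is present between bouts.

Mice drink mostly in darkness, and meloxicam's half-life in them is about 2.3 hours. Without further drinking, ten hours leaves roughly 5% of the dawn level. I could dismiss a pathway that I was barely inhibiting, although tissue effects may outlast plasma levels.

So I couldn't draw that conclusion. On-target intake still leaves afternoon levels below the estimated therapeutic range, and this five-day regimen can injure the gut and make mice seriously ill, especially females. I'll ask our veterinarian about replacing it with one 5 mg/kg subcutaneous injection, testing well within the six hours that it covers, and arranging surgical analgesia separately.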